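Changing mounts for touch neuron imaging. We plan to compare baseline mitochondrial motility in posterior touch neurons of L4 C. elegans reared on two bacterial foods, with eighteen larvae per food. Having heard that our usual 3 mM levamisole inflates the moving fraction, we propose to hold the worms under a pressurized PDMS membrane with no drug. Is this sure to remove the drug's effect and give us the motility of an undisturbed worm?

Yes, it removes the drug's effect. Levamisole at this dose roughly doubles the moving fraction in these cells, from around 20% to around 40%, and it raises the fraction even within the same device. Getting the motility of an undisturbed worm is less assured, since the membrane's pressure could be stilling mitochondria that levamisole sets going again.

1. Load both food groups in buffer with no paralytic. A chip offers no protection if levamisole is still in the liquid.

2. Lower the membrane at 14 psi, and use that setting for every larva. It is a workable holding pressure, and keeping it constant stops a pressure difference from being read as a food effect.

3. Fix the axonal region and movement threshold beforehand. Both determine which mitochondria get counted as moving.

4. Check residual jitter in each food group. These animals can still contract their muscles, and any wobble above the threshold can pass for transport.

5. Confirm that small, dim moving mitochondria show up equally well on both foods. Losing them in one group would lower its score falsely.

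6. Work out moving fraction = number moving / total number for each larva. This gives eighteen values per food and prevents mitochondria-rich animals from dominating.

7. Report speed toward and away from the cell body separately from that fraction. The measures need not shift together: on levamisole pads more mitochondria move, yet mean anterograde speed is about a quarter lower, most likely from the drug although the pad could be responsible.

8. Exclude all levamisole movies from the comparison. An uneven mix of treated and untreated worms could produce a difference by itself.

9. Describe the results as motility under drug-free membrane restraint at 14 psi, so that readers know what the baseline refers to.

On those terms, make the switch for both food groups.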